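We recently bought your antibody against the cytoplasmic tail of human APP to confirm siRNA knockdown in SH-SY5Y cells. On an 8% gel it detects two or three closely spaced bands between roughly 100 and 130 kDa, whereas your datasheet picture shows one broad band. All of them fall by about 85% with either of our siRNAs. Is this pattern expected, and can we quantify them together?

Yes, this pattern is expected, and you can quantify the bands together as total full-length APP. An 85% fall in all of them with two independent siRNAs is strong evidence that they are specific.

APP runs as an immature, N-glycosylated form and a slower, mature form that is also O-glycosylated. SH-SY5Y cells also express the APP695, APP751 and APP770 splice isoforms, which share the cytoplasmic tail. An 8% gel can resolve species that merge into one broad band with other gels, shorter runs or heavier loading. Because these forms overlap, avoid assigning bands to isoforms by size alone.

Draw one box around the whole cluster, keep it the same size in every lane, and subtract local background. Normalize to a total protein stain or a validated loading control, then express the result relative to your non-targeting siRNA, ideally across three independent transfections. Use an unsaturated exposure, and run control lysate at 100%, 50%, 25% and 12.5% once to check that the signal is linear down to your knockdown level.

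For publication, show the whole cluster and state in the legend that the bands were summed.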